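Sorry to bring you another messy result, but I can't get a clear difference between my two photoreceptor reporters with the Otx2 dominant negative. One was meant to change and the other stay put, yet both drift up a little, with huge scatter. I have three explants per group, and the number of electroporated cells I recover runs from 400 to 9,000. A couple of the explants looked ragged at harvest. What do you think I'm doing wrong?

The likeliest problem is uneven electroporation and explant health, with too few explants to see past it. These data can't yet tell you whether the reporters differ. At 400 cells, a reporter that is 5% positive gives only 20 events, and damaged tissue adds more noise by losing cells unevenly and autofluorescing.

Start with the files you have. Plot each explant's reporter-positive fraction, among electroporated cells, against the number recovered, and mark the ragged ones. If the outliers are the sparse or ragged samples, sample quality is your answer. Also plot GFP against an unused channel, where autofluorescent cells tend to form a diagonal. That could explain the shared upward drift.

For the next run, use retinas of one age, dissect gently, and keep orientation, DNA concentration and volume in the chamber constant. For neonatal mouse retina, five 50 ms pulses at about 30 V is a usual starting point, with lower voltage if tissue is damaged. Check the electroporation marker before harvest. Explants with little signal point to delivery, while bright ones with poor yield point to dissociation, so shorten the digestion, add DNase and triturate less.

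I'd use five or six explants per group, pair the two eyes of each animal as control and dominant negative, and repeat on three days. Add a viability dye, and decide beforehand to exclude ragged explants and those with fewer than about 2,000 live electroporated cells. Pool two retinas per sample if necessary. Include an enhancerless reporter and, if you have one, a known Otx2-dependent reporter to show that the dominant negative works. Putting your two reporters in different colors in the same explant would cancel much of the scatter.

If both still rise in clean samples, try a lower dose and an earlier harvest, since interfering with Otx2 can change cell fate and move both together. If yours is a repressor fusion, it may also lift enhancers generally while the enhancerless reporter stays dark. Check with a detectable enhancer from a retinal cell type Otx2 doesn't control (so not bipolar cells), and count only rises that clearly exceed its fold change as specific. If your two reporters still don't separate, mutating the Otx2 sites in the responsive enhancer is the more direct test.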